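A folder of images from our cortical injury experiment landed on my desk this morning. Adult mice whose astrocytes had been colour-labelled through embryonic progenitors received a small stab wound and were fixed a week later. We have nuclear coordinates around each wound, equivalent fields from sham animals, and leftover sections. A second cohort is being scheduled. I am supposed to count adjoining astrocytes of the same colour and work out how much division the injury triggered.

An adjoining pair forms whenever a cell divides and its daughters fail to move away, and these labels have been present since before birth. During normal development, separation slows as division fades, leaving around a fifth of labelled cortical astrocytes paired at three weeks. Many of my pairs might therefore predate the wound. I cannot assume that figure for adults or injured tissue, so our shams must supply the baseline.

What I need most is EdU throughout the week after surgery in the second cohort. For each mouse, I will calculate 100 × EdU-positive labelled astrocytes / labelled astrocytes scored, and compare wounds with shams. Meanwhile, Ki67 on leftover sections will show which cells were cycling at fixation.

I will still count sisters of rare colours lying within one nuclear diameter in three dimensions, but only to describe arrangement. Subtracting the sham value would not yield a division rate, since injury could also alter how sisters separate. Checking how many pairs carry EdU will tell me what share is actually new.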